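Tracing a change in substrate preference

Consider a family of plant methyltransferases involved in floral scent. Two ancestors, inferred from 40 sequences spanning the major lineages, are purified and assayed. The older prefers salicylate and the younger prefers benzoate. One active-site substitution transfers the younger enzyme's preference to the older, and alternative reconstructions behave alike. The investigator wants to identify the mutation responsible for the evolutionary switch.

A historical attribution requires evidence of both effect and timing. Mutagenesis supplies only the first. When few descendants are sampled, independent later gains of a residue can appear as one ancestral substitution. Alternative reconstructions from the same alignment share this bias, and the ancestral activities can be right even when the mutational history is wrong.

The essential step is to sample densely within lineages, using transcriptomes as well as genomes and seeking early-branching species and close outgroups. Recompute the tree, both ancestors and their differences. For each candidate, examine posterior support at both nodes, count independent origins, and look for intermediate residues if the codon requires multiple changes. A residue confined to separate nested clades probably arose late. Assay the revised candidates, alone and together, in the revised older enzyme, and repeat the best in another reconstruction.

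Evidence is too limited to define an adequate sample size, so check that placement stabilizes across progressively larger subsets. Until placement and effect both hold, describe the substitution as sufficient in that background, with its timing dependent on sampling.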